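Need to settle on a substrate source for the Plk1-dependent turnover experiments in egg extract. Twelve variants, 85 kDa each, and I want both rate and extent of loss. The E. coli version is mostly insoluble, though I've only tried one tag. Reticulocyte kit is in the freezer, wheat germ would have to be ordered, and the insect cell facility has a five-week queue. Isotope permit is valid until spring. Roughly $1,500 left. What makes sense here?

Use the reticulocyte kit with 35S-Met. It handles 85 kDa well, makes twelve variants in an afternoon and fits your permit. The main risk is to your extent measurement, because a misfolded or lysate-modified fraction can produce a plateau unrelated to the mutation.

1. Test wild type and a degron mutant first. Translate for 90 minutes at 30°C, spin out aggregates and add at no more than a tenth of the extract volume.
2. Confirm that loss is blocked by Plk1 inhibition with BI 2536 or by depleting Plx1.
3. If wild type levels off early, especially as a slow band, lysate kinases may have given it a head start towards a protected, hyperphosphorylated form. That depends on the protein, so compare untreated and mock-treated substrate with a portion given alkaline phosphatase on agarose beads for 30 minutes at 37°C. Pass each through a desalting spin column, which removes the beads, whereas soluble phosphatase would carry over. Pretreat all twelve only if loss becomes more complete.
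4. Make all twelve with one lysate lot, freeze single-use aliquots and include wild type in every run. Sample out to two hours in three extracts, summing all phosphoforms and fitting rate and plateau separately.

Spend the money on label and enough of that lot, keeping a few hundred dollars for phosphatase beads and columns. A small wheat germ kit is a further cross-check if a large plateau remains, though it may be just as variable and can give more truncated products at this size.

Bacterial expression deserves one more try, with MBP at 16 to 18°C, only if you need defined concentrations. I'd join the insect cell queue only for purified protein from one or two key variants.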